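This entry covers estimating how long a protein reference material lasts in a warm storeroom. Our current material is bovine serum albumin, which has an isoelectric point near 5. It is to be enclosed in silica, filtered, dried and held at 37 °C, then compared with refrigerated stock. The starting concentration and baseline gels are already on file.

The customary preparation uses Tris at pH 7, but acidic proteins may then leave no powder to age.

1. Start with additive-free 50 mM glycine at pH 7.4, because capture can be nearly total. Monitor the pH, which drifts easily.
2. Compare it at 1 mL against Tris with and without 20 mM calcium chloride, because the supporting evidence is thin.
3. Calculate capture as 1 − (protein mass in supernatant and wash)/(input mass), because precipitate, particularly with magnesium, may hold little albumin.
4. Age only well-loaded powder, so that preparation losses are not mistaken for decay.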